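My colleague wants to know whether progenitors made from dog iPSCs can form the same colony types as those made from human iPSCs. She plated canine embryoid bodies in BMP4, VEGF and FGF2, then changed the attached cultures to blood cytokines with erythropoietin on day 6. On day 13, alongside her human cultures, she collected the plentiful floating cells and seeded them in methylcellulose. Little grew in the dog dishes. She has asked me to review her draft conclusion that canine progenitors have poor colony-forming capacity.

The conclusion does not follow, because the dog progenitors had probably gone before she collected anything. Under these conditions, CD34+CD45+ cells are most evident on days 6–7 and may vanish by day 9. The crowded supernatant that reassured her would have been largely erythroid.

She should repeat the assay with a day 7 harvest, bracketed by days 6 and 8. If she can spare the wells, she should first stain daily from day 5 to day 9 and multiply each viable count by the double-positive fraction to locate the best yield. That check matters because the schedule is known from just one protocol and seemingly a single line.

She should then combine floating and gently released attached cells, sort live CD34+CD45+ singlets, seed equal numbers from each species and score colonies after 14 days. The human sample should match in developmental stage, whatever its culture day. Small, primitive-type erythroid colonies will probably dominate the dog dishes, with some macrophage and mixed colonies. Even then, remaining differences could reflect the line or protocol as well as the species.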